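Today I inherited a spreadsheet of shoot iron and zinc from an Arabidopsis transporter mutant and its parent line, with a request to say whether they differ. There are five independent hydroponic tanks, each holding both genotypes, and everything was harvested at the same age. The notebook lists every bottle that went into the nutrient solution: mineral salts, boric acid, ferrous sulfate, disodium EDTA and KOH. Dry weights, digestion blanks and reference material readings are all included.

Before calculating anything, I should ask whether the plants received an ingredient that nobody intended. That can happen with purchased MS blends, some of which carry citrate beyond the standard formula. Citrate can pull seedling iron down and affect zinc unequally across genotypes, so even growing the lines together would not remove its influence. With such a blend, I would want a baseline built from single reagents and citrate tested separately.

Here the notebook accounts for the whole solution, bottle by bottle. The only chelator added was EDTA, and it was put there deliberately. No premix was involved and no listed ingredient contains citrate, so the ordinary analysis will do.

I will check the blanks and reference recoveries, then express each metal per gram of dry shoot. Since each tank holds both lines, I will calculate a mutant-to-parent ratio for each tank and run a paired test on the log concentrations. My report will give the ratios and confidence intervals as results for this solution at this plant age.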